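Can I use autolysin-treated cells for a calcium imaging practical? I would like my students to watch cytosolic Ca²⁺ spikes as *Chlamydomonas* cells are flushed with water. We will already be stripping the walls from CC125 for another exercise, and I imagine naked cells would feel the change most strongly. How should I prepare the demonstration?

Build the practical around intact CC125 or CC1021, and adopt stripped cells only after a pilot. Lacking a wall does not guarantee a stronger response. When dye-loaded and stuck to glass, the wall-deficient mutants cw15 and CC3395 show no detectable spiking in near-pure water, whereas roughly half or more of walled cells fire. Whether freshly stripped cells resemble those mutants is an open question.

For the pilot, give about 20 stripped cells and 20 intact CC1021 cells 60 seconds of deionized water with 50 µM CaCl₂ at 3 ml/min, alongside buffer-only switches. Image Oregon Green BAPTA and Texas Red dextrans every 200-300 ms. A spike is a rise of over 3% in the smoothed, baseline-corrected ratio that outlasts one frame.

Keep the stripped cells if they clearly beat their control. If only CC1021 fires, confirm that the stripped cells reach a signal-to-noise ratio of 10 and respond to 120 mM NaCl in Ca²⁺-containing buffer. If either test fails, or nothing fires, inspect loading, noise and flow. If both pass, teach with intact cells.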